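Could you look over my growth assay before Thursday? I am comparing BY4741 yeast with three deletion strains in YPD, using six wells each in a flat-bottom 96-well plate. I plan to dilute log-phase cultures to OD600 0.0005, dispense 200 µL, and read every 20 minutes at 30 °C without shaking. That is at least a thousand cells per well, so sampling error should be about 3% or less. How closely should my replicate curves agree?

Expect visible disagreement. So few cells settle and grow into separate microcolonies, and the reading depends on which colonies lie in the beam. Your 3% describes only the number of cells delivered.

Raise the starting OD600 to about 0.01, based on a standard spectrophotometer reading, and keep 200 µL so that a continuous lawn forms. That density is a starting point, so first try 0.005, 0.01 and 0.02 in at least four wells each. Inspect the bottoms after a day, and use the lowest density that gives uniform coverage and overlapping curves.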